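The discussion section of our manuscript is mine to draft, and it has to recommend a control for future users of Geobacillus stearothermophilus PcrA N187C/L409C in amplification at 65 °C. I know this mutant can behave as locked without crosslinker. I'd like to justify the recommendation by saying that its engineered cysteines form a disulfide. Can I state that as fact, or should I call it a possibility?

I can state it as fact. In this variant, the cysteines spontaneously form a disulfide that holds the active conformation. That is why high DTT inhibits untreated enzyme and largely spares enzyme bridged with bismaleimide.

The mechanism doesn't tell me what fraction of a given tube is oxidized, so "at least partly locked" is the right working assumption. To call any sample fully reduced, I'd need an acid quench, denaturing alkylation, and then mass spectrometry or a nonreducing gel with oxidized and reduced standards. I should also tie the DTT threshold to our assay and temperature, since amplification involves more than unwinding.

Readers mainly need to know that simply omitting crosslinker can conceal the benefit of locking. I'll use this wording:

"The engineered cysteines spontaneously form an activating disulfide. Near 65 °C, untreated enzyme consequently supports amplification in 10 mM DTT and is inhibited above approximately 50 mM. We recommend comparing untreated and crosslinked aliquots of one preparation, at matched limiting concentrations, in 0, 10, 50 and 100 mM fresh DTT. The dose that most inhibits untreated enzyme while sparing crosslinked enzyme should then be maintained in both."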